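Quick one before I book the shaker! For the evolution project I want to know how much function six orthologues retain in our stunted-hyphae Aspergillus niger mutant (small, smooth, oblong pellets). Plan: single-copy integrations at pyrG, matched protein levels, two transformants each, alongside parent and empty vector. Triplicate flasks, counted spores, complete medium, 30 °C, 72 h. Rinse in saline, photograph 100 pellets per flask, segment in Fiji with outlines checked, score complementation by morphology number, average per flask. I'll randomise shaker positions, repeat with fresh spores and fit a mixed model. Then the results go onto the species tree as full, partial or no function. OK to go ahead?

Several things besides the orthologues could shape these pellets. Integration at pyrG can alter uridine requirements and growth, but the empty vector should share that effect. Spore density and shaking influence aggregation, and both are controlled. Saline should do little to walled hyphae during a brief rinse. It could remove loose mycelium or flatten the fringe, though attached hyphae should spread again when immersed.

That leaves what the scoring does to these particular shapes. As usually defined, morphology number is 2 × √area × solidity, divided by √π × maximum diameter × aspect ratio. It approaches one for a smooth circle and falls with either elongation or a ragged outline. It is also dimensionless, so a small pellet and a large one of the same shape score identically.

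The mutant is small, smooth and oblong, and I would expect rescue to make it larger, hairier and rounder. The gain in size would be invisible. Becoming rounder would raise the score, while regaining projecting hyphae would reduce solidity and lower it. Mutant and rescued pellets could therefore receive similar numbers despite looking quite different. A partial rescue that is round but still smooth could even outscore a full one. Checking outlines would not prevent this, because the information is lost after segmentation, and the errors could appear on the tree as losses of function.

I also need a reference for full function. If the parent is the healthy strain from which the mutant was made, as I read it, then parent and empty vector supply both ends of the scale.

I would book the shaker with one change: score pellet size, aspect ratio and solidity separately against those two controls, reserving full function for recovery of all three. The same photographs will serve. I am confident that morphology number risks blurring this phenotype, though less sure how completely the opposing effects would cancel.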